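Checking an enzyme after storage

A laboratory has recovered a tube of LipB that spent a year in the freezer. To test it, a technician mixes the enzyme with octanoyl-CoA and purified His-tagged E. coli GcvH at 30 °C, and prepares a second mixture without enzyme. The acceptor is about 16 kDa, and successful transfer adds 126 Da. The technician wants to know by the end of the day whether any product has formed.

Stop both reactions in SDS loading buffer, at 1× final, and run them beside apo-GcvH on ordinary 12% SDS-PAGE. Read the lower GcvH band as product, because the octanoylated protein runs visibly faster than the apo form. A mass gain below 1% would suggest an undetectable upward shift, but small acidic proteins bind SDS poorly, and mass predicts their mobility badly. The exact cause of this shift is unproven. Identify the upper, unmodified band from the apo and no-enzyme lanes, since the ladder can mislead.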